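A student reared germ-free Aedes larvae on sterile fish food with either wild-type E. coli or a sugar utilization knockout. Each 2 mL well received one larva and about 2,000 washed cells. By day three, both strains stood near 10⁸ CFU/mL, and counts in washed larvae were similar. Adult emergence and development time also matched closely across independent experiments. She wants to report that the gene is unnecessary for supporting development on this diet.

A hasty report could call a gene dispensable when the inoculum had covered for its loss. That risk arises when wells start near 10⁸ CFU/mL, probably because larvae digest cells stocked with nutrients from rich medium. To see whether it applies, trace where her cells came from.

Let N₀ be the starting density and N the later density. Biomass is either carried in or made in the well. For cells of similar size, the share carried in is at most roughly

f = N₀ / N.

A well that starts and stays at 10⁸ permits f near 1. Her wells started at 2,000 cells divided by 2 mL, or 10³ CFU/mL, so

f = 10³ / 10⁸ = 0.00001.

Essentially all the mutant biomass was therefore made on the larval diet, without the gene. Her ordinary reading is right. She should fit a binomial mixed model for adulthood, with strain fixed and experiment random, and report no detectable requirement under these conditions. The confidence interval will show how large a defect remains possible.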